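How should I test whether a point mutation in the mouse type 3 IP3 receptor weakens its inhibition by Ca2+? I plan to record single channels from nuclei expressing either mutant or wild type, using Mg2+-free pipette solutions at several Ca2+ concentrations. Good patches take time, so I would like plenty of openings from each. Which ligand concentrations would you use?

Most people would reach for 5 mM Na-ATP to maximize openings, then add more IP3 if the mutant looked normal. That can bury a real defect. In human type 1 receptors in DT40 nuclei, without added Mg2+, mutants at the putative inhibitory CD site shut down like wild type at 5 mM ATP yet stay more active at 100 µM. Going from 1 to 10 µM IP3 leaves the double mutant's defect hidden.

Whether type 3 shares this behavior is an open question, so test both ATP levels. Use 100 µM Na-ATP with 1 µM IP3 as your main series and 5 mM as your second. In type 1, lowering ATP sacrifices little peak activity but moves the peak to about 1–10 µM Ca2+, so sample from activating levels to far beyond 10 µM. Calculate and measure free Ca2+ for each solution, as ATP binds it.

At matched ATP, look for similar activation and peaks, with higher mutant open probability on the falling limb. Run both series before you report a negative.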